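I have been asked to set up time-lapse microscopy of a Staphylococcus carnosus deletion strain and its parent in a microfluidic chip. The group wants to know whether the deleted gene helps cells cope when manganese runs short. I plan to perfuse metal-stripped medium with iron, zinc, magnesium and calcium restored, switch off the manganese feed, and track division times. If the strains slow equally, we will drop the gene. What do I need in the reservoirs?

Matching division times could make me discard a gene that matters. In S. aureus, 1 µM iron erases the growth defect of the manganese-sensitive ΔrsaC mutant, and my strain might behave similarly. Whether iron substitutes in enzymes or relieves a second shortage, I need the same comparison. I'll perfuse medium lacking manganese, iron and zinc, alongside each metal restored singly at 1 µM and my original feed. A defect that manganese reverses stays on my list for an independent specificity test, even if iron reverses it too. I'm setting up five reservoirs.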